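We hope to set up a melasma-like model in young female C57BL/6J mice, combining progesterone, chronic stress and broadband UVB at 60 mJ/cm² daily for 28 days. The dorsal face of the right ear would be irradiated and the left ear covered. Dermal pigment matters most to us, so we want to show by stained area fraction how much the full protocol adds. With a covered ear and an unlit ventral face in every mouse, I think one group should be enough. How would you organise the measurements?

Add a separate group of matched mice that receive no UVB, progesterone or stress, but are depilated and anaesthetised just like the model animals. Neither of the sites you have in mind stays at the untreated value.

On the irradiated ear, ventral dermal melanin falls below that of unirradiated mice as the dorsal dermis darkens. Measured against it, your model would look stronger than it is. The covered ear has a different problem. Progesterone and stress act on the whole animal, and in mice given them the shielded ear darkens as well.

Once you have both groups, proceed in this order.

1. Harvest right ears from both groups on the same day, label the dorsal side, and stain all sections together.
2. On each face, measure the stained fraction of the dermis and of the epidermis as separate values. The ventral epidermis shows no detectable change, so you can't use it to vouch for the ventral dermis.
3. For every layer and face, calculate the model mean minus the untreated mean. The dorsal dermal difference tells you what the full protocol adds at the exposed site.
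4. Inspect the ventral dermal difference. If it is negative, a within-ear reference would have overstated your result.
5. Calculate dorsal plus ventral for each mouse, one layer at a time, and compare these totals between groups.

The last step decides how you can describe the model. You should see the epidermal total go up clearly. The dermal total may show no detectable difference despite an obvious contrast between faces, though that wouldn't rule out a real gain lost in noise.

If the dorsal dermis exceeds controls and the total does not, present your model as having increased dermal pigmentation on the exposed face, and show the ventral result next to it.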